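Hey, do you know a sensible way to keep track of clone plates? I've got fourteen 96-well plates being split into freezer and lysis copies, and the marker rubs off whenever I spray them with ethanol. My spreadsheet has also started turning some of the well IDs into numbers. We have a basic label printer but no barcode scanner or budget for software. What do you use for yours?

I'd use your printer with laminated or thermal transfer labels rated for freezers and ethanol. Direct thermal labels can blacken with alcohol, so spray one and freeze it overnight before doing the batch. If it fails, pencil on freezer tape works well. Stick labels on while plates are dry and at room temperature, on both the side of the base and the lid, since lids get swapped.

Number the plates P01 to P14, adding FRZ or LYS for the copy, plus the date and your initials. At this scale you don't need barcodes. Label both copies before splitting, handle one set at a time, and keep A1 at the top left. If you have spare wells, leave a different one empty in each set, so the pattern identifies the plate and its orientation even without a label.

The spreadsheet is probably reading IDs such as 1E02 as scientific notation. Give each clone an ID like P01_E02, and format the column as text before typing or importing. Rebuild the damaged entries from your plate maps, because reformatting won't restore them.

Keep one row per clone, with its plate, well, genotyping result and freezer position, and put a printed copy by the freezer. Before discarding anything, genotype your chosen clones again after thawing to catch any mix-ups.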